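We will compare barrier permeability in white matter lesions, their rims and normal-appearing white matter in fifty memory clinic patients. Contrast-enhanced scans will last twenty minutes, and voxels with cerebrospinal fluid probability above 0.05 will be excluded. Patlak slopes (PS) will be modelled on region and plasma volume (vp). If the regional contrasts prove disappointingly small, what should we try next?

Comments: Fluid in the masks is the usual suspect, but your threshold already deals with it. Look instead at the use of a volume to correct a rate that depends on area. Volume tracks area only while shape stays constant, so such a correction can remove real effects when shapes differ.

Here PS is roughly permeability times vessel surface. Lesions can contain fewer, wider vessels, with more plasma for each unit of surface. The model may therefore expect a high PS from their vp alone, and make damaged walls seem unremarkable.

A contrast lost to adjustment doesn't exclude higher permeability, so proceed as follows:

1. Tabulate PS and vp by region. Findings on lesion and rim vp conflict between labs, so establish your own directions.
2. Fit `mmrm(PS ~ region + vp + us(region | id), data = d)`, then refit without vp.
3. Report both sets of contrasts with confidence intervals, alongside the vp effect.
4. For permeability itself, divide PS by a surface estimate from vessel architecture imaging.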